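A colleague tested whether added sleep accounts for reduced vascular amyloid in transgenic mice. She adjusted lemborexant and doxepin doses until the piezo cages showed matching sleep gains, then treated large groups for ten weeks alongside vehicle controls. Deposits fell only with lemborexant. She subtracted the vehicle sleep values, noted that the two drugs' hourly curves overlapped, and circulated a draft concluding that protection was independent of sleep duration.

The conclusion goes beyond her measurements. Her cages detect stillness and regular breathing, and doxepin can produce both without sleep. The lemborexant mice may therefore have slept considerably longer. Large groups do not reduce this bias, vehicle subtraction removes only shared error, and overlapping curves can conceal different brain states.

She should add simultaneous EEG/EMG and piezo recordings in a subset under vehicle and both drugs, following her original doses and schedule. After scoring wake, NREM and REM hourly, she should calculate piezo minus EEG sleep for each treatment in each lighting phase. Subtracting a drug's excess bias over vehicle from its piezo gain gives its true gain. Published evidence is too limited to supply that correction for her.

The deciding comparison is EEG total and NREM sleep between drugs. If the confidence intervals allow differences that are substantial relative to the gain, she should retune the doses by EEG. Meanwhile, the draft should read: "Deposition differed despite similar piezo estimates. Longer sleep, different sleep architecture and sleep-independent actions remain possible explanations."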